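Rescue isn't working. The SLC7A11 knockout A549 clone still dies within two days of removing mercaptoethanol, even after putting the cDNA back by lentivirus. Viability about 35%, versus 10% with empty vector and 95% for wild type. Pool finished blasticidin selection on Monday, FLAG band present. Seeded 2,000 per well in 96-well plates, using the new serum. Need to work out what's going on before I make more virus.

My best bet is that you have a partial rescue, with too little working xCT in much of the pool. A549 cells express a fair amount, and neither blasticidin resistance nor a FLAG band shows you've matched that. Blot beside wild type with an xCT antibody and stain for FLAG. If only a third are bright, sort those or expand the survivors without mercaptoethanol. You may need a stronger band than wild type to get the same transport, probably because added xCT competes with other transporters for CD98hc (SLC3A2), the partner it needs to reach the surface.

Your conditions could also be exposing a marginal rescue. Sparse cells are prone to ferroptosis, serum lots differ in selenium and vitamin E, and the pool is fresh from selection. Give it another week in mercaptoethanol, then plate all three lines at 2,000 and 8,000 per well in old and new serum. Let them attach before withdrawal, and include wells with 1 µM ferrostatin-1 or 50 µM mercaptoethanol. Ferrostatin protection points to ferroptosis. If density or serum restores survival while empty vector still dies, use those conditions.

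Less likely, hardly any of the protein is reaching the surface or the tag impairs it. Strong but internal FLAG staining would suggest poor trafficking, so check CD98hc and try untagged cDNA.

Hold off on virus until then. If expression is uniformly weak, use a stronger promoter such as EF1α. If it matches or exceeds wild type, measure cystine-dependent glutamate release in both. If release is low, try brighter cells or added CD98hc, aiming for wild-type release, before blaming the construct. Normal release means trying a second knockout clone.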